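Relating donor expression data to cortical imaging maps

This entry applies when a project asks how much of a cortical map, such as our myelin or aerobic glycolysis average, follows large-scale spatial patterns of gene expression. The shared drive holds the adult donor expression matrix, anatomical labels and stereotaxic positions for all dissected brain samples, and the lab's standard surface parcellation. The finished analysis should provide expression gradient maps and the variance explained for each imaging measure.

1. Keep cortex, subcortex, brainstem and cerebellum. This choice matters most. Cortex alone varies relatively little, and the other structures help define axes that can better explain cortical maps.
2. Correct donor effects over all structures at once, because structure-by-structure normalization removes the useful differences.
3. Fit partial least squares of centered expression against standardized (|x|, y, z). This extracts expression that tracks position, with |x| representing distance from the midline.
4. Cross-validate the component count, expecting about three, and hold out whole donors to check generalization. Refit on all samples and save the expression scores.
5. Restrict to cortex now that the axes are fixed. Interpolate scores by distance weighting, tuning the smoothing on held-out scores.
6. Average scores and imaging values in identical parcels so that they correspond, then regress each measure on the scores jointly.
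7. Report spin tests and a coordinates-only model, since smooth maps can agree through position alone.
8. Bootstrap the R² difference from a cortex-only fit, because the advantage has not been confirmed across atlases.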